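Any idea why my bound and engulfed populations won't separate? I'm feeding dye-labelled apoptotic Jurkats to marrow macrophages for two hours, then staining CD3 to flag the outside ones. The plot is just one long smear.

My best bet is that the Jurkats are too far gone. Apoptotic cells lose surface CD3 and shed labelled fragments, so both axes become continuous. Stain your targets alone: if CD3 isn't clearly above background, it can't flag the bound ones.

- If CD3 is dim or debris is abundant, shorten the induction, aiming for mostly annexin V positive cells with under about 20% PI positive. Wash at 300 g to leave small fragments behind.
- If CD3 is bright, your macrophages probably carry both bound and engulfed cells. Try one to three targets per macrophage for 30 to 45 minutes, then wash three times with cold PBS. Fc block, stain on ice before fixing, and gate on live F4/80 or CD11b positive singlets.
- If the whole macrophage population shifts, suspect dye transfer. Use less dye and wash the targets in medium containing serum.

Next run, include macrophages alone and a well with about 5 µM cytochalasin D, added 30 minutes early and kept in. That shows where binding without engulfment sits, so set your gates there.

If it still smears, biotinylate the Jurkats and detect outside ones with fluorescent streptavidin, or use pHrodo, which brightens in acidic phagosomes. Some spread in the dye will remain because macrophages eat and digest different amounts.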